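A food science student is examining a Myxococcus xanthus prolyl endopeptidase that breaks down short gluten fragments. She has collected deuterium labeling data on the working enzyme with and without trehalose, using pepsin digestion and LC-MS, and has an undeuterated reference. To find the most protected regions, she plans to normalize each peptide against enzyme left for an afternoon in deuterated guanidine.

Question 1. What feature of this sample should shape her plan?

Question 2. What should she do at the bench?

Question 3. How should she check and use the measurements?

Answer 1. The protein is itself a functioning protease. It may cut itself even in 6 M guanidine, plausibly because molecules that have unfolded become substrates for those that have not. A preference for short fragments is no guarantee of safety. Peptides containing proline, or the secondary target alanine, could disappear from her control and lose their individual back-exchange correction. Changing the quench or pepsin step would come too late.

Answer 2. She should make the control both with and without inhibitor, adding it while the enzyme is still folded.

First, she saturates one tube with a tight-binding active-site inhibitor. A 13-fold molar excess for 30 minutes at 25 °C is a starting point borrowed from native binding work with a subnanomolar covalent compound, so she must confirm inhibition by assay.

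Second, she sets up a matching tube with solvent alone, since a covalent inhibitor can make the catalytic peptide undetectable at its normal mass.

Third, she dilutes both into deuterated buffer containing reductant and 6 M deuterated guanidine, matches her labeling deuterium fraction, and waits about three hours at 25 °C.

Finally, she quenches and analyzes them like her other samples, for example at pH 2.5 with 2 M guanidine and 20 mM DTT.

Answer 3. She compares each tube's intensities with the reference, because the evidence is qualitative, covers one enzyme and may not apply to hers. Missing peptides that contain target residues and return with inhibitor indicate self-cleavage. Losses from both tubes suggest incomplete inhibition, aggregation or changed pepsin digestion. An undeuterated mock preparation, searched without cleavage restrictions, can expose new termini. Peptides common to both tubes should have equal centroids.

She then calculates 100 × (m − m0)/(mFD − m0), where m is the labeled centroid, m0 the undeuterated one and mFD the fully deuterated one. Vulnerable peptides take mFD from the inhibited tube, and the catalytic peptide takes it from the solvent tube if present. Anything lacking a control is reported uncorrected, which still allows the trehalose comparison.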